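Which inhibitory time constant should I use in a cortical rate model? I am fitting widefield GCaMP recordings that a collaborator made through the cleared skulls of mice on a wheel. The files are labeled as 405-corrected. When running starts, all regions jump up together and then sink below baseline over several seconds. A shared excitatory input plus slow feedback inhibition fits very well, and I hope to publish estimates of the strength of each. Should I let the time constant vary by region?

The detail that matters is that your jump and undershoot were recorded through intact skull. In that preparation, blood-related changes in light absorption can give the same shape in mice with calcium-insensitive GFP. Your model could be fitting the early artifact as excitation and the late artifact as inhibition. The file label does not settle this, because 405 nm light differs from blue light in absorption and penetration.

Ask your collaborator for GFP-only recordings with matching preparation, expression, optics and running speeds, passed through the same correction. Check that they are flat both early and late. If they are not, take the regional GCaMP-minus-GFP difference and refit while bootstrapping mice, then onsets. Brightness and background differ between groups, so treat the parameters as approximate and drop claims about phases that do not clearly exceed the control.

Data from glass windows would largely avoid the fast artifact, but would retain the slow decline that determines your time constant. The correction may prove adequate, since evidence of its failure is limited. Until that is checked, both strengths remain undetermined.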